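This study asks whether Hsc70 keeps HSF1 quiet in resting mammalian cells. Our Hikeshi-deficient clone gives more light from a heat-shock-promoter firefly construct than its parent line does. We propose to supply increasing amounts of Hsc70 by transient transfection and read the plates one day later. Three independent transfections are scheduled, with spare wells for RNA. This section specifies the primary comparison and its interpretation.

The primary comparison will be Hsc70 bearing a classical nuclear localization signal against empty vector. The signal provides an import route that does not need Hikeshi, which abundance alone cannot do. Unmodified Hsc70 would largely miss nuclear HSF1 while sharing the cytoplasm with luciferase, whose active life it may extend.

Unmodified and export-tagged Hsc70 will thus serve only as compartment controls, at matching doses and with localization imaged. We predict that both will increase luminescence, and this will not count against repression. That prediction has a narrow experimental basis, and the mechanism is unconfirmed. Hikeshi re-expression will be a separate rescue arm.

Each reading will be divided by that of dose-matched wells making the same firefly enzyme constitutively. Those constitutive transfections will also supply a stability measure, defined as light after two hours of 25 μg/ml cycloheximide over untreated light.

Repression will be declared only if luminescence and the HSF1-dependent transcripts DNAJB1 and HSPH1 decrease together. Increased light and stability with flat transcripts will suggest enzyme protection, whereas increased transcripts will prompt investigation of HSF1 activation.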